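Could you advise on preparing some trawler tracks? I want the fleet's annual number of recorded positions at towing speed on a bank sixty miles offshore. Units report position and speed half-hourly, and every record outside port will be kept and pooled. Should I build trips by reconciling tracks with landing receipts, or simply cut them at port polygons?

Polygons recognise a visit by one piece of evidence, and any such test misses cases where that evidence is absent. Units do go quiet in harbour, even when required to report, so some of your trips may well be merged. For durations, you would need to infer those calls from distance, speed and gap length, and confirm them with landings.

But the error changes only which trip a position belongs to, and you are pooling them all. A record on the bank counts once, whether its trip is labelled correctly or joined to the next. Use the polygons, select by location and towing speed, and add up the records.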